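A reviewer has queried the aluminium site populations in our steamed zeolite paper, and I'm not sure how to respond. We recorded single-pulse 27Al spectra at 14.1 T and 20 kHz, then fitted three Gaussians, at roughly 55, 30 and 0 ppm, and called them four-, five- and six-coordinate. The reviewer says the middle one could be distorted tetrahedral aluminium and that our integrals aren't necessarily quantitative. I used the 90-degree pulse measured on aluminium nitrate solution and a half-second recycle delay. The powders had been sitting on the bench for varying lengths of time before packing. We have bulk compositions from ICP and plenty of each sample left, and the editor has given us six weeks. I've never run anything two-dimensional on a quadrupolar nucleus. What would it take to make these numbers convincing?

The reviewer is right on both counts, but six weeks is enough. I would repeat the spectra quantitatively, add MQMAS and refit, accepting that the populations may change. Your solution 90-degree pulse weights sites differently according to their quadrupolar coupling, so the existing integrals can't be rescued.

- Hydrate all samples alike, for two or three days over saturated sodium chloride solution, and pack them quickly into weighed rotors. Water affects aluminium coordination, and dry sites can be too broad to see.

- Keep 14.1 T and 20 kHz, but use a flip angle of about 10 degrees as calibrated on the solution, ideally lasting under 0.5 microseconds. Compare recycle delays of 0.5, 2 and 5 seconds, use the shortest giving full intensity, and subtract an empty-rotor background.

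- Run z-filtered triple-quantum MAS, allowing about a day per key sample. Ask your facility manager to help optimise the pulses on your parent zeolite, then rotor-synchronise the indirect dimension and shear the result. Distorted tetrahedral aluminium will have an isotropic shift near 55 to 60 ppm with a large coupling, whereas five-coordinate aluminium lies near 30 to 40 ppm. You may have both.

- Refit the short-pulse spectra in DMFit or ssNake using Czjzek lineshapes constrained by the MQMAS, because Gaussians miss the quadrupolar tails. Don't use MQMAS intensities as populations. Estimate uncertainties by varying the constraints and repeating one packing.

- Compare signal per milligram with a standard of known aluminium content under identical conditions, correcting for water by TGA. Against ICP, this gives the fraction of aluminium you actually observe.

Request time at 18.8 T or above now as a fallback. A quadrupole-shifted tetrahedral signal will narrow and move towards 55 ppm, so fitting both fields together can settle the assignment if MQMAS is too weak.

In your reply, concede both points and report the revised populations with the observed fraction. If ambiguity remains, label the 30 ppm component as five-coordinate and/or distorted tetrahedral.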